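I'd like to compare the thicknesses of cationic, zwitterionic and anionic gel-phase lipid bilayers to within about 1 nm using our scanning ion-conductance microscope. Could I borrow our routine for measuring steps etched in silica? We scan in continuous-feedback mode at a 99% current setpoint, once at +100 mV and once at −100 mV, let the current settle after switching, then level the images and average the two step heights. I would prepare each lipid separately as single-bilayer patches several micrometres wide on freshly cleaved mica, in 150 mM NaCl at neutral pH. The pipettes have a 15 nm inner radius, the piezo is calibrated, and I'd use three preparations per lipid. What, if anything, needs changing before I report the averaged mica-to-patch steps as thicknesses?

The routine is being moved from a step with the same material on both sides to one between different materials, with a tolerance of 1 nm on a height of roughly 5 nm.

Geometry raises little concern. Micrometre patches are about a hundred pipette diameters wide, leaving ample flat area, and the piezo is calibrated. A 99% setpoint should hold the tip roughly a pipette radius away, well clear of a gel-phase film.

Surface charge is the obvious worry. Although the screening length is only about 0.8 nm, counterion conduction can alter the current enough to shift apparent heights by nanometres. What matters, then, is how much of that shift is common to both polarities, since averaging preserves that portion in full. With shifts of several nanometres, cancellation would have to be nearly complete to meet the tolerance. The silica routine has never tested it, because its upper and lower surfaces carry the same charge. Here negative mica is paired with a different headgroup each time, so any remainder would masquerade as a thickness difference between lipids.

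Simple screening arguments cannot settle how much remains. Experimental evidence, though sparse, indicates that cancellation is poor: the pipette stays farthest from nearly uncharged surfaces and comes closer as charge of either sign grows. A 5 nm bilayer on mica can consequently average several nanometres too high or a couple too low, depending on the lipid. The averages are therefore unreliable even as heights above mica.

I would change the preparation to include stacked bilayers and measure from one lipid terrace to the next, where equal charge gives equal standoff. That step is one bilayer plus its interlayer water, and it should agree at +100 and −100 mV, which is a quick test of the approach. If a lipid yields only single patches, I would obtain its height by low-force atomic force microscopy.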